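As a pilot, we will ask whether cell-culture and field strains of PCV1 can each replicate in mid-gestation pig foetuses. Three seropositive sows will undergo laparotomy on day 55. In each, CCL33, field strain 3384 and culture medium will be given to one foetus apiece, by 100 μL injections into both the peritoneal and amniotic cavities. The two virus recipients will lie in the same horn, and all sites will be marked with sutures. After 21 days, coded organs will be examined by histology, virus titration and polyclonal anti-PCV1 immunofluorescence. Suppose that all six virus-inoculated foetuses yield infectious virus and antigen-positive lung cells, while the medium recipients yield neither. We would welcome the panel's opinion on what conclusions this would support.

Your inoculum starts in two places. The peritoneal dose can be absorbed and distributed through the foetus, while the amniotic dose can be swallowed, enter the airways or remain in the fluid. Circoviruses are stable, so some infectious virus recovered at day 21 could be leftover input. To explain your whole result, though, that small dose would have to survive dilution and clearance in a rapidly growing foetus and remain concentrated enough to stain individual lung cells. Passive uptake is a much poorer explanation than new synthesis, particularly if staining is nuclear. Total recovered infectivity exceeding the dose would strengthen the case further.

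Virus could also escape along the needle track or pass to a neighbour, which matters because the two strains share a horn and the antibody cannot distinguish them. However, pig foetuses have separate amniotic sacs and normally separate circulations. The negative controls argue against general spread, although they say less about local spread if they lie in the other horn. For your conclusion to be wrong, one strain would have to fail after direct injection in all three sows, while the other crossed over each time. That is unlikely, and sequencing the recovered virus would readily confirm its identity.

Finally, virus could be neutralised before it is counted. Maternal antibody does not normally cross the pig placenta, so the sows' seropositivity should not protect the foetuses. Any late foetal antibody or extraction loss would lower titres rather than create positives.

Your result would support the conclusion that both CCL33 and 3384 can replicate in pig foetuses inoculated at day 55, with the lung as a site of infection. It would not establish natural transplacental transmission, reproductive disease or equal replication efficiency, and any claim of tissue damage would rest separately on the histology.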